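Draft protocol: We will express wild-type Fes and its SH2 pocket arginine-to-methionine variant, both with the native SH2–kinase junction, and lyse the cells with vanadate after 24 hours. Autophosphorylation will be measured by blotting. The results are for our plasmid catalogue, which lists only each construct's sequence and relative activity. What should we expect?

Comments: One substitution may hit two functions here, which ordinarily risks crediting the whole effect to one. Besides preventing ligand binding, this change can perturb the folded domain's kinase-activating surface. A claim about binding would therefore call for NMR mapping of that surface.

Your catalogue, though, records only how active the construct is, and that number is correct by whichever route the activity is lost. Expect little or no autophosphorylation, and proceed as drafted.

1. Run both constructs and an empty vector in three independent transfections.
2. Divide background-corrected phospho-Fes by total Fes.
3. Enter the result under the substitution's name, as a fraction of wild type.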